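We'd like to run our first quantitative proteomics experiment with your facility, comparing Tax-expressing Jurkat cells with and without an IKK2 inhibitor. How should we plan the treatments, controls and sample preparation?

I'd plan four groups: control and Tax-expressing Jurkats, each with vehicle or inhibitor, so you can separate Tax-dependent changes from general drug effects. Prepare four biological replicates on separate days, with every group represented each day. If Tax is inducible, give the control line doxycycline too.

Run a pilot to find the lowest dose that suppresses phospho-IκBα or an NF-κB target while keeping viability around 90% or better. For TPCA-1, try 0.5 to 5 µM, with matched DMSO at 0.1% or less. Treat for 16 to 24 hours to measure protein abundance.

Blocking NF-κB can destabilize Tax protein in T cells, making targets of its other pathways look NF-κB-dependent. This doesn't happen in every system, so check Tax by western blot in the pilot and at harvest. If it falls, shorten treatment or add a vehicle group with Tax titrated down to the same protein level.

Harvest 2 to 5 million cells per sample at matched density, wash three times in cold PBS to remove serum, snap-freeze the drained pellets and store them at −80 °C. Keep a spare pellet for validation. Submit pellets unless a lysis buffer has been agreed, because Triton and NP-40 interfere with mass spectrometry.

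I'd use SDS lysis, S-Trap or SP3 digestion of 20 to 50 µg protein, and label-free data-independent acquisition in randomized order. The key statistical comparison is the interaction between Tax and inhibitor, though this also includes any effects of Tax loss.

If your main interest is immediate signaling, choose phosphoproteomics instead, with 30 to 60 minutes of treatment, phosphatase inhibitors and roughly 0.5 to 1 mg protein per sample.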